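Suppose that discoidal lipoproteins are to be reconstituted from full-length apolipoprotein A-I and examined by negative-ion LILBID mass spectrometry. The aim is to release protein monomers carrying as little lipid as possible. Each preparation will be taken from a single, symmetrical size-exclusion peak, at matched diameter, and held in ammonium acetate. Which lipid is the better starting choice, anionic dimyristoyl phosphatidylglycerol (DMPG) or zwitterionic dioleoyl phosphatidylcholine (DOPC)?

Mixed particle sizes would ordinarily be the first worry, but the matched fractions largely remove it.

The choice invites a prediction from charge, although the candidates also differ where they touch the protein. Attractions that grow stronger without water need not govern what stays attached if the groups concerned lie outside the main interface.

Apolipoprotein A-I encircles lipid tails, as do the nanodisc scaffolds derived from it. That arrangement probably explains why headgroup bonding adds little in nanodiscs. Choosing DOPC for its lack of net charge could therefore produce the broader peaks.

With nanodisc scaffolds in LILBID, dioleoyl PC, PG and phosphatidylserine are retained almost equally, so anionic and hydrogen-bonding headgroups confer no advantage. Smaller scaffolds keep fewer lipids. Short saturated chains nearly halve PG retention but leave PC high, a difference that has to be known and cannot be deduced from the geometry.

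Start with DMPG, treating its benefit for the full-length protein as a suspicion. Run a small DOPC preparation beside it at the same laser energy. If the pattern carries over, DMPG should give narrower monomer peaks and fewer resolved adducts. Count a gap of one or two lipids as a tie.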